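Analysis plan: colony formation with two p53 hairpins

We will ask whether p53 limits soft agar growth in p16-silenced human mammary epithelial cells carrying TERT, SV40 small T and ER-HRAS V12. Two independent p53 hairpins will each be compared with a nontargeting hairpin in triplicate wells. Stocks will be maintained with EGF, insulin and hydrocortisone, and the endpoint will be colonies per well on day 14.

Similar counts in continuously supplemented wells would wrongly suggest that p53 is irrelevant, because controls already form many colonies under those conditions. We will therefore wash the cells and plate without EGF, insulin or hydrocortisone, keeping 10% serum in the cell layer and inducing with 500 nM 4-hydroxytamoxifen. All three supplements will return after three days. Although not proven superior in a direct comparison, this schedule separates knockdown from control cells. We will divide each hairpin's mean count by the control mean and interpret a clear increase as p53 limiting colony formation after transient supplement withdrawal.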